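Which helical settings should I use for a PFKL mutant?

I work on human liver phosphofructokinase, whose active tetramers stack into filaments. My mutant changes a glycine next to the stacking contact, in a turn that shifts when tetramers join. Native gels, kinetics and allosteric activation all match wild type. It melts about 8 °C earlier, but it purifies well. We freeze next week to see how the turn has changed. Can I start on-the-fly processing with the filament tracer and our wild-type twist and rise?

Best answer: A quick helical map could describe a rare surviving filament, or just noise, while most of your protein lies unpicked as free tetramers.

Your kinetics cannot exclude that, since tetramers work without stacking. Nor can the gel, because an oligomer band says little about long polymers in thin ice. I would give more weight to your glycine. A turn that moves during assembly belongs to the interface, even outside the main contact. Your ΔTm (mutant minus wild type) of −8 °C is a second warning, although a looser fold alone could explain it.

Start with ordinary single-particle processing. Measure the tetramer in your model, blob-pick at that size, and extract with a box 1.5–2 times its longest dimension. Run a larger pick for pairs of tetramers, and leave twist and rise out. Turn on the tracer only once raw images or reference-free classes show filaments.

They may well appear, as this advice rests on limited imaging of another enzyme. If they don't, compare wild type frozen at the same concentration in the same buffer. Mass photometry or a concentration series can help separate weak association from grid damage.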